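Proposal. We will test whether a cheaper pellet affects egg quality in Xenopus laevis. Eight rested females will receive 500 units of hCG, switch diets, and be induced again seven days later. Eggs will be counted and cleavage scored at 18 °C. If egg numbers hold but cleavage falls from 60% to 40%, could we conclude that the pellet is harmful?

Review. The treatment coincides with a second use of the same animals. Whenever taking a baseline can itself alter the next measurement, that change gets credited to the treatment, and stability in one output doesn't show that others have recovered.

Here the baseline requires an ovulation, so you could reject a perfectly good food. With no dietary change, rested laevis females re-induced after a week lay about as many eggs, but may give only about two-thirds of the earlier cleavage proportion. The decline is less well supported than the constant yield, and its cause is unknown, but it matches your supposed result.

Please randomise females between the two diets, induce both groups twice, and use the same sperm for both on each day. Compare their changes in cleavage, with more animals, as clutches vary widely. Budget 1.5 times the eggs for week two.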